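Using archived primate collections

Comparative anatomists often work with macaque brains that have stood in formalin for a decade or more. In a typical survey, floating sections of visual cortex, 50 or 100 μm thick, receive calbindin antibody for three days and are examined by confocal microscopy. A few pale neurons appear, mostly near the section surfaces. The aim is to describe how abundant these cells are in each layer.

A quick count would make these neurons seem scarce, although deeper cells may simply be unstained. Irradiate new sections with ultraviolet light for 18–24 hours to suppress autofluorescence. Then supply fresh primary at normal dilution every 72 hours, for two rounds altogether at 50 μm, or three rounds plus two of secondary at 100 μm. This often restores interior labeling in archived human brain without retrieval or clearing. That evidence is qualitative and may not transfer to macaque, so compare one, two and three rounds for uniform labeling through depth before counting.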